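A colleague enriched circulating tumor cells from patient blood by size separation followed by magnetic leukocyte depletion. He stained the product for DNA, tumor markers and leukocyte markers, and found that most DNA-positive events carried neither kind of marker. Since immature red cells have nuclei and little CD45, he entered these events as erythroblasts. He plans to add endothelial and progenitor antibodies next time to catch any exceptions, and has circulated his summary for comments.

The erythroblast label is unsupported, because it assumes that these events are whole cells. This enrichment also favors bare nuclei, which can sort as large objects while offering no surface antigens to beads or antibodies. They can make up about two thirds of the doubly negative events, and the proposed antibodies would miss them. For now, the summary should read "probably mostly bare nuclei with fewer erythroblasts, unconfirmed."

Next time, he should add fluorescent concanavalin A to label the nuclear envelope, along with glycophorin A and CD41. He should stain before fixing and set the lectin cutoff with isolated nuclei and intact cells, since surfaces also bind it. Among tumor-marker-negative events, those that are lectin-positive and lineage-negative count as bare nuclei, with absent cytoplasm confirmed in brightfield. CD45/CD16 alone identifies leukocytes, glycophorin A alone erythroblasts, and continuous CD41 alone, with suitable morphology, megakaryocytes.

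Together these can explain over nine tenths of background. The proportions are not widely established, so he should measure his own, with healthy blood processed alongside.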